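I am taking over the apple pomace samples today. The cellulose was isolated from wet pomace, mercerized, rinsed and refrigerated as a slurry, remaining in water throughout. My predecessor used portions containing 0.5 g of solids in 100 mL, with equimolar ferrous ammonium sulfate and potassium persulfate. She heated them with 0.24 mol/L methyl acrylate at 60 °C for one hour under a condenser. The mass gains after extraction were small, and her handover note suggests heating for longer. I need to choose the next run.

Is there anything to fix before I follow her suggestion? Had this cellulose been dried after mercerizing, I would first give it a day in water, because drying probably shuts the pores that admit the reagents. But it has been wet since it was an apple. An extra soak has nothing to reverse, so I will go straight to the longer reaction. Stopping at one hour can forfeit most of the grafting.

I will recheck the slurry's solids on a spare aliquot and keep her quantities. In the hood, the initiator gets 10–15 minutes at 40 °C, the distilled monomer goes in slowly, and the flask stays at 60 °C for two hours. Air under the condenser is fine.

Then I will wash with water, Soxhlet-extract with acetone for 72 hours, dry, and verify that re-extraction removes nothing. I will divide the dry mass gained by the starting solids and multiply by 100. A one-hour flask run alongside will tell me how much the extra time matters for this material.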